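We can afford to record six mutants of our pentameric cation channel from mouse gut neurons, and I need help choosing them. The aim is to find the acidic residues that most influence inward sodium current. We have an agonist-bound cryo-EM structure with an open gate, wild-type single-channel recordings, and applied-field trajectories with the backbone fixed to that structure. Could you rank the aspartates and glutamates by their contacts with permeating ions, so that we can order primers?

The usual approach is to count contacts in the trajectories you already have, but those show only the routes that the deposited coordinates allow. An open gate can coexist with constricted portals between extracellular subunits. Fixing them can remove most of the inward current and leave important portal residues at the bottom of your ranking. I would postpone the primers until we have relaxed the structure.

1. Start with 5 ns of backbone restraints at 5 kcal/mol/Å², a 20 ns gradual release and 25 ns of free equilibration.
2. Continue with roughly four independent microsecond runs, with the backbone free and the field off. Secure the agonist with distance restraints of about 0.25 kcal/mol/Å². This stage matters most, because the portals may need many hundreds of nanoseconds to settle.
3. Follow RMSD by domain, water in the pore, and the radii of the pore, top opening and portals. Use only the period after they stabilise.
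4. Choose two or more frames with representative portals and hydrated, uncollapsed pores, blind to their currents.
5. Restrain each backbone to its chosen frame at 5 kcal/mol/Å², and run the deposited structure alongside them.
6. Simulate at least three 150 ns repeats at 0, ±100 and ±250 mV, setting the field to voltage divided by box height. Extend runs with few crossings.
7. Obtain currents from net charge per unit time. Check the inward slope, outward slope and their ratio against your wild type.
8. Label each inward passage as lateral or apical. Rank acidic residues by the fraction of passing ions that contact them, favouring residues that score highly in every snapshot.

The relaxation procedure has been tested very little and may overestimate outward current, so treat the ranking as a hypothesis. Your recordings will test it, since neutralising acidic residues along a major entry route should lower inward conductance.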